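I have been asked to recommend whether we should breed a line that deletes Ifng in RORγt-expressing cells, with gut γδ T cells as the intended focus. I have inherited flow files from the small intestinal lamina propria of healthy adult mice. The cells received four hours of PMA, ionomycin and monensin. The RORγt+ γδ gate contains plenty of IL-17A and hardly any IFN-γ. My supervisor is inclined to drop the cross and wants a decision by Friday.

Intestinal RORγt+ γδ T cells that are capable of making IFN-γ generally stain negative for it after PMA/ionomycin alone. These files would therefore look much the same whether or not there was any capacity to delete. I cannot cancel the cross on that basis, and I need a repeat with IL-23 priming.

The strong IL-17A does not reassure me, since it appears without priming. Nor would I settle for IL-12, which undercounts mainly the cells making both cytokines. They may favor IL-23 because they retain its receptor after acquiring Tbet.

I will put fresh cells in complete medium at 37°C with mouse IL-23 at 40 ng/mL for 3 hours, leaving out any transport inhibitor. Then I will add PMA to 50 ng/mL, ionomycin to 750 ng/mL and GolgiStop (monensin) to 1 µL/mL, all final, for another 3.5 hours. After a cold PBS wash come viability and surface staining, fixation, permeabilization, and staining for RORγt, IL-17A and IFN-γ.

Each preparation also needs a monensin-only well and an unprimed PMA/ionomycin/monensin well, which links the new data to the old. Because IL-23's advantage over IL-12 has only modest support, I will check it in a fourth well primed with IL-12 at 20 ng/mL on the same timetable.

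My readout will be 100 × (double producers + IFN-γ single producers) / live RORγt+ γδ T cells, less the monensin-only percentage. I will show both subsets and label them with the stimulus. If the primed wells are blank, I must verify the IL-23's activity and stain for Tbet, which the response requires.

On Friday I will recommend holding the decision until this is done. A clear response would keep the cross worth considering, although it would establish only inducible capacity and would not tell us what the cells secrete in the animal.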